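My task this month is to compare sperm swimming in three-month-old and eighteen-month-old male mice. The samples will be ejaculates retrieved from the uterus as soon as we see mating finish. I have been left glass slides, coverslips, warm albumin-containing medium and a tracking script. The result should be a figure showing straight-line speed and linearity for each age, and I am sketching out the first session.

A quick run could show an age effect on swimming that is really a difference in adhesion. Most freshly ejaculated mouse sperm catch on glass by their heads even with albumin present, and my script may average these wagging cells in as poor swimmers. Filtering them out would leave me describing only about a quarter of the sample.

So my first session goes to the chamber. I will coat warm, clean slides and coverslips by dipping them in melted 0.5–1% agarose in water, then drain and dry them. The coated faces go inward, separated by about 100 µm, and get rehydrated with medium at 37°C, which I drain before loading.

I cannot assume this works. Half of a fresh ejaculate goes on agarose and half on plain glass, since epididymal sperm are not sticky enough to challenge it. I will tally free, sometimes stuck and always stuck cells, looking for about 90% free with healthy beating.

After that, both ages get filmed equally promptly. I will plot the free tracks alongside each male's stuck fraction, and reanalyze with all tracks if that fraction varies with age.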